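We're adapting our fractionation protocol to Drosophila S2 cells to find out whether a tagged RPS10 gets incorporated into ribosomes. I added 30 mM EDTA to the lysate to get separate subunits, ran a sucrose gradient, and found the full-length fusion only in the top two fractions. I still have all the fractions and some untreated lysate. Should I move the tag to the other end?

Hold off on recloning. In human lysate, even native RPS10 appears to come almost entirely off the small subunit at that EDTA concentration, so a properly incorporated fusion could give your result. Whether flies behave alike needs checking.

Run untreated, magnesium-containing lysate beside a treated portion. Find the small subunits in each by probing for 18S rRNA, since protein markers can detach, and blot every fraction for the tag. If it accompanies 18S through the untreated 40S, 80S and polysome regions, that supports incorporation. Suspect the construct if it stays on top there too.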